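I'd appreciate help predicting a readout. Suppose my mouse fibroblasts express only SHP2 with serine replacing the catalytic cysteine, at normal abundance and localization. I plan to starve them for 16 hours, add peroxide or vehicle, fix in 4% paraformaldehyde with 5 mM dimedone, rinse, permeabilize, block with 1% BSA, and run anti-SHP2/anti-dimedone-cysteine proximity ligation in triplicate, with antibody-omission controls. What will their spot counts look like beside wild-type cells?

Expect the mutant cells to give few spots, with little or no increase after peroxide. Wild-type cells should be low with vehicle and rise clearly with peroxide.

Dimedone traps cysteine sulfenic acid, and SHP2's catalytic cysteine forms this readily because its low pKa keeps it as a reactive thiolate. Serine cannot undergo that chemistry, so the mutant still binds anti-SHP2 but lacks the main site for the second antibody.

Could other SHP2 cysteines, labelled neighbours or stray antibody binding fill in the signal? To do so, they would have to rival an adduct on the most reactive cysteine of SHP2 itself. The other cysteines oxidize less readily, and the nearby backdoor pair mainly forms disulfides, which dimedone does not trap. A neighbour must both carry an uncommon adduct and lie within a few tens of nanometres, while nonspecific sticking should be similar across your conditions. These sources may leave a few more spots than in the antibody-omission controls, but both lines share them. With SHP2 abundance and localization matched, the wild-type excess reports oxidation that depends on the catalytic cysteine.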